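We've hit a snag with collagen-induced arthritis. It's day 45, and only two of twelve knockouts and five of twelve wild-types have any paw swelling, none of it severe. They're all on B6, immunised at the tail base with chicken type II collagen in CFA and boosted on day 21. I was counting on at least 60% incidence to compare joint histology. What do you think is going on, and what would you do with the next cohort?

Most likely this is just B6. Its H-2b haplotype is relatively resistant, and mild disease in 40% of wild-types is unremarkable. Two versus five of twelve can't establish a genotype effect.

Next I'd check the adjuvant. Standard CFA contains 1 mg/ml mycobacteria, whereas B6 generally needs 4 to 5 mg/ml M. tuberculosis. Then consider the collagen and emulsion. Dissolve the collagen at 2 to 4 mg/ml in dilute acetic acid overnight at 4°C, emulsify on ice until a drop holds together in water, and inject 100 to 200 µg strictly intradermally.

Keep scoring this cohort to about day 60, since B6 onset can be late, and measure anti-collagen IgG, including IgG2c. Low wild-type titres point to the immunisation, while good titres suggest strain resistance. Take joints from every mouse, as selecting swollen paws biases the comparison.

For the next cohort, pilot the stronger adjuvant in wild-types, then use male littermates aged 10 to 14 weeks. Plan on 50% incidence and at least 20 per genotype, and agree the boost with your vet, because repeated CFA can ulcerate.

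If your question concerns joint damage rather than priming, I'd switch to K/BxN serum transfer. Giving 150 µl i.p. on days 0 and 2 produces arthritis in nearly all B6 mice within a week.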